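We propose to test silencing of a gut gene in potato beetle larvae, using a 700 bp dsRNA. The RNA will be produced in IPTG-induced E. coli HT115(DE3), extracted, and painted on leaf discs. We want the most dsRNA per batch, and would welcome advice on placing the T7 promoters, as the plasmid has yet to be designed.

Review: Making both strands together raises the question of whether two sets of enzymes should share one piece of DNA head-on. Opposed traffic can cut output, and probably explains why facing promoters yield severalfold less in vitro than outward-facing ones with separate target copies.

That ranking belongs to cell-free reactions, though, and your synthesis happens in bacteria. There, for targets of about 400 bp and longer, facing promoters do modestly better, by up to twofold. Your 700 bp target is comfortably in that range.

Clone one copy between two inward-facing T7 promoters, as usual, and flank the cassette with three tandem terminators on each side, which raises yield in bacteria. Verify the insert, induce and extract by your standard protocol, and quantify the purified duplex for dosing.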